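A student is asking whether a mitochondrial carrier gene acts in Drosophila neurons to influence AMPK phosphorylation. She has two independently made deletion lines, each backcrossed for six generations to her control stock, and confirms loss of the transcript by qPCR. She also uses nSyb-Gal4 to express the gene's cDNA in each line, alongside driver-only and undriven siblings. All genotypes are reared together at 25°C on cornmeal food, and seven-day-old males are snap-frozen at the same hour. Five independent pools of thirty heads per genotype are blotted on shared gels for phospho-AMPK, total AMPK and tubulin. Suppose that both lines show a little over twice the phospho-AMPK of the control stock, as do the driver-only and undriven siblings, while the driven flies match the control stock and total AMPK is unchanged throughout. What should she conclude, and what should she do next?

The pattern links loss of the carrier to raised AMPK phosphorylation, and the most obvious alternative explanations fare poorly. A second-site mutation is unlikely to appear in two independently made, backcrossed lines. Disruption of a neighbouring gene could be common to both deletions, but the carrier's cDNA would not be expected to correct it. Effects of Gal4 or of the transgene insertion are answered by the driver-only and undriven siblings, which both retain the phenotype. The undriven flies also show that leaky expression is not enough to produce the rescue.

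Phospho-AMPK responds quickly to feeding, time of day and handling, so a collection artefact deserves consideration. However, the flies were reared together, matched for age and sex, and snap-frozen at the same hour, and it is hard to see how handling would separate driven flies from their own siblings in both lines. Five independent pools on shared gels provide proper replication, while unchanged total AMPK rules out a simple increase in the amount of kinase.

The remaining limits concern wording. Heads contain glia, fat body and muscle as well as neurons, so the blot does not identify the cells in which phosphorylation rises. The rescue shows that neuronal expression is sufficient to normalise the signal, which is slightly different from showing that loss in neurons alone would raise it. Neither point undermines an answer to her question, which concerns whether the gene can act in neurons to influence AMPK. Energy stress is a plausible mechanism, although these data do not establish it.

She can conclude with good confidence that deleting the gene roughly doubles AMPK phosphorylation in heads and that restoring it in neurons is sufficient to reverse the change. No further control is needed for that claim, so she should write up the result and move on to how the carrier affects AMPK.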